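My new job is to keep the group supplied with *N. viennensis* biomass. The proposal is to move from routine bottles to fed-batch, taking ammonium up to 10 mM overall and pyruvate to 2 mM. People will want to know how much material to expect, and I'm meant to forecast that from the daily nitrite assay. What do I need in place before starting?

Above all, I need cell counts. On this recipe the population stops growing at around 6 mM nitrite, near 2 × 10⁸ cells/mL, yet goes on making nitrite. A late forecast from the assay alone would leave people roughly 40% short.

I'll also match pyruvate to ammonium at 1:2 across all additions, making 5 mM altogether. That's a practical ratio, even though the reason for the stall is unsettled. I'll pair the later nitrite samples with counts, and promise no more than the plateau density until a count shows more.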